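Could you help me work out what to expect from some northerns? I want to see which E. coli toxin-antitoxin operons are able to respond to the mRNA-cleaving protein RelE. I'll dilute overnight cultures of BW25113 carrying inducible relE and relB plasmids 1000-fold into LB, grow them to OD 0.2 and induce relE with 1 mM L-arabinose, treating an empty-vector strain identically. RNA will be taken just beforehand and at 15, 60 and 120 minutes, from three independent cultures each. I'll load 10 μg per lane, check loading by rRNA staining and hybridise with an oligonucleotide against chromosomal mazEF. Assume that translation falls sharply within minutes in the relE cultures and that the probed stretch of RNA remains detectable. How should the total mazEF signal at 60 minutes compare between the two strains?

Total mazEF signal should be clearly higher in the relE strain at 60 minutes, while the empty-vector signal stays low.

MazE, helped by MazF, represses the operon's promoter. Once RelE blocks translation, the unstable MazE is degraded without replacement, so repression lifts while transcription continues. Some of the accumulating RNA will be cleaved, so sum the full-length band and shorter fragments in each lane.

Plasmid expression probably supplies more free RelE than the chromosome would, which would matter for a claim about cross-activation at native levels. You are asking which operons are able to respond, and strong induction against an empty-vector control tests exactly that.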